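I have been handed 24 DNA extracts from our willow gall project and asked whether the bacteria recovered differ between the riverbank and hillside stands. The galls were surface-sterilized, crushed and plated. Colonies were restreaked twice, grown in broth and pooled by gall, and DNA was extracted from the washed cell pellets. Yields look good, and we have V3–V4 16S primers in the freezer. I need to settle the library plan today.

First I should establish what actually went into the extraction tubes. Had it been gall tissue, chloroplast and mitochondrial rRNA genes could take nearly all my reads. I would then sequence a pilot with 799F/1193R and size selection and, if host reads stayed high, add host-matched 3′ C3-spacer blockers against the offending organelles to the first PCR. Labs get mixed results with that approach, so I would have to check it on willow.

But these are pellets of restreaked, broth-grown bacteria. The willow DNA was left behind on the first plates, and there is nothing to block. Our V3–V4 primers will do.

I will amplify all the extracts with one protocol, include a blank, clean with beads, index and sequence. Routine classification will confirm that the reads are bacterial. After checking that the rarefaction curves flatten, I will compare the stands at equal depth by PERMANOVA. I will use presence and absence, since growth and pooling have altered the abundances, and describe the result as applying to the cultured bacteria.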